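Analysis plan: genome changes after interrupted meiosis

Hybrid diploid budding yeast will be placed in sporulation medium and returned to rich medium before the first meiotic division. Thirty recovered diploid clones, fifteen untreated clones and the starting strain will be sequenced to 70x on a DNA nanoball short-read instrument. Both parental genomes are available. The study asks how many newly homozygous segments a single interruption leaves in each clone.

The primary outcome will include only segments with ten or more consecutive SNPs homozygous for one parent, assessed before adjacent segments are joined. Counting every run would risk scoring genotyping errors as recombination, because closely spaced markers share reads and their alignment mistakes even at this depth. Runs of two or three are the most doubtful.

Eligible markers must be heterozygous in the starting strain and callable in every clone. Coverage will be used to flag deletions and chromosome loss.

The ten-SNP minimum has had little validation and may not transfer to this instrument. We will therefore sporulate several recovered clones and sequence four sister spores from each. Segregation of 4:0 will confirm a segment, while 2:2 or 3:1 will refute it. After calculating the refuted fraction at each SNP count, we will fix the minimum at the lowest value that admits no refuted segment, and apply it to both groups.

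Segments below the minimum will remain unclassified candidates unless independently verified. We will report sensitivity to the minimum and describe totals as conservative.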